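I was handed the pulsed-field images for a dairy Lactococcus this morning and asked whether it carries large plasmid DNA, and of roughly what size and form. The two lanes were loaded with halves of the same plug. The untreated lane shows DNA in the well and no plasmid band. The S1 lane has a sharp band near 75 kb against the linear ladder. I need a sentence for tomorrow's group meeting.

I would worry about a circle hiding behind an apparently linear plasmid if both lanes had a band at the same position. That happens when S1 releases a circle from the well onto a plasmid that already migrates. Here the untreated lane has no plasmid band, so that ambiguity does not arise, and I can size the opened circle directly against the ladder. Two circles of similar size could still overlap, but I was not asked for an exact count. I will write, "The strain carries circular plasmid DNA of approximately 75 kb."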